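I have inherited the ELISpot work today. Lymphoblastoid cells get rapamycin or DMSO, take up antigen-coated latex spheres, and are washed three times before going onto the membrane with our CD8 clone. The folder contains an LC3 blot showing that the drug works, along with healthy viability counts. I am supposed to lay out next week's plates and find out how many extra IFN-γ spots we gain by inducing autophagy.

I should design these plates to detect fewer spots. Rapamycin-treated B-cell lines can stimulate less well after washing, even when loaded with peptide that bypasses processing. Each spot still requires an activated T cell, so counting spots gives me no protection. Neither do good viability counts, or normal uptake and MHC-I.

I will give half the plate to minimal peptide, covering DMSO and every drug dose. Both antigens need titrating to similar counts below their plateaus, with enough spots to see a fall. Too much peptide could conceal suppression.

For each run I will divide drug counts by DMSO counts to get R, then take D = ln(R for spheres) − ln(R for peptide). I will test D against zero across independent runs. Two low ratios with D near zero would suggest general suppression. A nonzero D could reflect processing, provided suppression scales both arms equally and fluorescent-sphere uptake does not explain it.

The evidence for a decrease is narrow, so next week's plates will be a pilot to size it in our cells.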